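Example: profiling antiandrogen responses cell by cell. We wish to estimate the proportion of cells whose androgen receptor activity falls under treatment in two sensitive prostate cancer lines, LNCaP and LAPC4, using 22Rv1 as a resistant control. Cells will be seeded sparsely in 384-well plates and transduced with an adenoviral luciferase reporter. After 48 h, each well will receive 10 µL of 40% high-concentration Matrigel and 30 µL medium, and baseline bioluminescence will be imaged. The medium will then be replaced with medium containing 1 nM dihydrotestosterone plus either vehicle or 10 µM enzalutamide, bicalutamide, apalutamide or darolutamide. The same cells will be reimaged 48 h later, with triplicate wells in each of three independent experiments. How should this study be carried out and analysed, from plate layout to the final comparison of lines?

The Matrigel could bind drug or alter signalling, but it is a dilute layer roughly a millimetre thick, which small molecules cross within hours at most. It would have to remove most of a 10 µM dose to hide a response, and matrix signals are shared with vehicle wells, so I would keep it. Its retained liquid will dilute your additions, however, so calculate concentrations on the total volume and exchange gently to avoid moving cells.

The dihydrotestosterone matters too. If it first appears after baseline imaging, induction could make an inhibited cell brighten. Use charcoal-stripped serum with 1 nM dihydrotestosterone from transduction onwards, and judge responses against vehicle. Viral dose also differs between cells and lines, but within-cell ratios largely remove this.

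For each experiment, distribute the 45 wells (three lines, five treatments, triplicates) across the plate interior, surrounded by liquid-filled wells. Add untransduced wells for background and constitutive luciferase wells for nonspecific dimming. Match DMSO throughout, and choose a viral dose that leaves each line healthy. Add fresh luciferin at both sessions with identical concentration, delay and exposure, and take brightfield images for tracking.

Select cells on baseline signal alone, subtract background and calculate each cell's log ratio of final to initial brightness. Sum the daughters of dividing cells, retain living cells that go dark as values below the detection limit, and report dead or lost cells separately. Define a responder as falling below, say, the fifth percentile of that line's vehicle ratios, remembering that 5% will qualify by chance. Report responder proportions and median shifts, then compare lines through the line-by-treatment interaction in a binomial mixed model with well and experiment effects. I would expect substantial responder fractions in LNCaP and LAPC4, and a smaller one in 22Rv1.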